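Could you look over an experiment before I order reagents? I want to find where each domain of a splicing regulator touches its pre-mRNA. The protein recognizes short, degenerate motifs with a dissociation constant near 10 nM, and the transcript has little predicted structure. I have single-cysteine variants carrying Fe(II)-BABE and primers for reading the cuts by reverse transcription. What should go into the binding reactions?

Most people would start with purified protein and RNA, to avoid radical scavengers. However, naked pre-mRNA offers many weak sites where your conjugate can bind and cut. Try including 9% (v/v) splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, with 0.1 µM RNA and conjugate at 0.9 and 1.2 µM. Extract proteins probably cover the weak sites, which can outweigh the scavenging. The evidence is qualitative and limited to one system, so run extract-free reactions alongside and keep whichever condition reproducibly gives more signal over background.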